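Why might two specimens disagree when tested in exactly the same way?

In primate retina, certain cells respond weakly to dim flashes in darkness. Show them a background light, return them to darkness, and the same flashes can give bigger responses, probably because the light has eased the circuit's suppression of small signals.

Among bacteria, Acinetobacter coats glass with much more biofilm if its starter culture stood still than if it was shaken, despite equal starting densities. Accumulated chemical signals probably prepare it to stick. In both examples, matching the present leaves a difference in the past untouched.

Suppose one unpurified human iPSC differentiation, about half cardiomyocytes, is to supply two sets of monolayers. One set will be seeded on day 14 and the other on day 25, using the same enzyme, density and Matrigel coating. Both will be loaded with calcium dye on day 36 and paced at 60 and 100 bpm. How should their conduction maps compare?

Again, the groups reach one test by different routes, and may arrive in different states.

| Case | What is matched | What differed earlier | Readout |
|---|---|---|---|
| Retina | Darkness | Light exposure | Flash response |
| Bacteria | Density | Shaking | Biofilm |
| Heart cells | Final age | Age at replating | Conduction |

The table shows a shared pattern, but cannot supply a mechanism or a direction. For these heart cultures, the direction is known and the cause is not. Expect uniform waves from the day 14 set. Expect slower, broken waves and missed beats from the day 25 set, perhaps only at the faster rate, despite eleven days of recovery. Healthy cells could thus appear diseased.

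The point to learn is that dissociation age and measurement age are separate variables, because unpurified cardiomyocytes can lose much of their capacity to rebuild a sheet at around day 20. To obtain comparable sets, replate both on a single day from 12 to 18, once coordinated beating appears. Let them grow older on the final substrate, and map no sooner than 10 days afterwards.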